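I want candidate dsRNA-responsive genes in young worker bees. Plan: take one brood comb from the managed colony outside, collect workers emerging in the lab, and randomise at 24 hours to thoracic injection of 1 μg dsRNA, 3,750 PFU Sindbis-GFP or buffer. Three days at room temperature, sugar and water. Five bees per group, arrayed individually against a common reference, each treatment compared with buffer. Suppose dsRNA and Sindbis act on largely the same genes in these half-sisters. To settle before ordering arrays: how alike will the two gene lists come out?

The obvious expectation is two similar lists. If both treatments act on largely the same genes, those genes should move in the same direction relative to buffer, which also accounts for the injection wound.

Bees from an outdoor colony may already carry deformed wing virus or other infections, and I should consider whether that could upset the comparison. To create a false treatment effect, infection would have to be concentrated in one group. To erase a real one, it would have to be heavy enough in most bees to saturate the response already. These workers come from one comb, emerge in the lab with little exposure to adults, and are randomised before injection, so the buffer group shares their background. An occasional heavily infected bee would add scatter and should stand out on its individual array. That could shorten both lists, but gives no reason for them to point to different genes, and nothing here suggests a badly diseased comb.

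The straightforward expectation holds. The lists should overlap substantially, especially among the strongest responders, with positively correlated fold changes. They will not be identical, because with five bees per group, modest responders will pass the cutoff in one comparison and narrowly miss it in the other. I'll order the arrays, compare effect sizes as well as list membership, and take the strong, concordant genes forward as candidates.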